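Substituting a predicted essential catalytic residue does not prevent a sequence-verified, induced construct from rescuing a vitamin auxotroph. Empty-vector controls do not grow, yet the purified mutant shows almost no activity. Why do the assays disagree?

Most likely the mutant retains a little activity, and overexpression makes that enough. Cells need only traces of a vitamin, so growth can look normal with an enzyme that is nearly dead in the cuvette. The empty vector shows that rescue needs the construct, but says little about how much activity it takes.

I'd consider these causes, in order:

1. Excess enzyme is masking the defect. Repeat without inducer, adding glucose for a lac or arabinose promoter, then titrate expression upward. If leakage alone rescues, use a single copy under the native promoter.
2. The purified assay understates the activity. The mutant may unfold or lose a cofactor during purification, or need a cellular partner or its natural substrate. Compare fresh lysate with purified protein, and try more substrate and cofactor.
3. A little wild-type enzyme is being made. Mistranslation can restore the original residue without showing up in sequencing, and selection can enrich revertants. Resequence from rescued cells and use a codon at least two bases from any for the original residue.

The quickest test is to spot serial dilutions of washed cells carrying wild type, mutant and empty vector across an inducer series, with a vitamin-supplemented plate as a viability control. If the mutant fails first as expression falls, at comparable protein levels on a blot, the assays agree and the residue matters.

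To measure what remains, assay 10 to 100 times more mutant protein for longer, purified from the deletion strain so that host enzyme cannot contribute. If rescue persists at native expression, mutate a second catalytic residue. Continued growth would then suggest a noncatalytic role, such as stabilising a partner.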